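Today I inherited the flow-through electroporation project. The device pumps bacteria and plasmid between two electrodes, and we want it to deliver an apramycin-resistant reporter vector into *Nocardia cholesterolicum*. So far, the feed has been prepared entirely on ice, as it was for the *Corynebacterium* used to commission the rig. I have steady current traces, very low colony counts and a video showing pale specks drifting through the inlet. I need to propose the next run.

A colony count reflects how many cells were accessible to both DNA and the field. Clumps probably compromise both, in a channel just as in a cuvette. This species can clump during cold washing, so I suspect those specks are aggregates. Adjusting flow or voltage would leave that problem in the feed. I will test the washes first.

1. I will add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80, shaking at 30 °C and 200 rpm to an OD600 near 1.2.
2. Without icing it, I will spin it in two halves at 2,400 × g for 10 minutes at 15 °C.
3. Each half gets three deionized water washes and one 10% glycerol wash, using the same speed and time. One stays cold and the other stays at room temperature. The volume is not established, so I will choose 25 mL per half.
4. I will resuspend each in about 0.375 mL of 10% glycerol, match densities, chill equally, inspect microscopically and use immediately.
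5. Both go through the rig at identical settings. As a benchmark, I will also pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
6. Each 40 µL gets 400 µL of brain heart infusion for two hours at 30 °C, followed by three to five days on 50 µg/mL apramycin.
7. I will require blank no-DNA plates, confirm colonies by PCR, retest negatives and calculate colonies ÷ (µg DNA × fraction plated).

Survival counts could mislead me, since an entire clump makes one colony. The expected benefit rests on one strain and is untested in this device, so I will repeat with independent cultures. If room-temperature washing gives smoother feed and more transformants, I will adopt it and then tune the rig.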